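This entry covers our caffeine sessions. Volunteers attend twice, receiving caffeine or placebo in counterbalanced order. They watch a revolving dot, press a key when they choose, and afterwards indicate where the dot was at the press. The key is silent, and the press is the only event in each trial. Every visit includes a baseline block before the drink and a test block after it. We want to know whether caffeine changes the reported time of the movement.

1. Count the events in a trial. When an action is followed by an outcome, people sometimes report the wrong one, moving each mean inward by roughly the error rate times the delay. Such designs need a trial-level comparison of false-report, null and causal-inference models. Our trials offer no second event to report, so ordinary means will serve.

2. Subtract the recorded press time from each reported time, allowing for wraparound on the dial. This puts all errors on one scale, with negative values meaning early.

3. Apply the usual preplanned quality checks equally to both visits, so that cleaning does not favor either drink.

4. For each visit, subtract the mean baseline error from the mean test error. This removes the volunteer's clock-reading bias on that day.

5. Compare the caffeine and placebo changes with a paired t test, because each volunteer supplies both. Give the mean difference and its confidence interval.

6. Describe any effect as a change in reported movement time, since that is what the task measures.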